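How often does "negative" just mean "needed more"? I've been reading about screens for soil bacteria that disable a penicillin-destroying enzyme. Weak producers can go unnoticed at the usual penicillin dose, probably because the remaining enzyme still protects the test bacteria. Tenfold more can expose them.

Then there is neuronal labelling, where a scarce driver vector triggers fluorescence. An amount ample for hippocampus may fail in Purkinje cells, probably because activation depends steeply on copy number and differs by cell type. The mechanisms are unrelated, but both settings were tuned on something more responsive.

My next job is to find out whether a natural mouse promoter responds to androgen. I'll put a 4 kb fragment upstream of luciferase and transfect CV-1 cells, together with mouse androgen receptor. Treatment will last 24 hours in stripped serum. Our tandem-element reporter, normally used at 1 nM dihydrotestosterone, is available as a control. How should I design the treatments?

I too have an untried target and a setting suited to a sensitive one. My fragment could be the weak producer or the Purkinje cell, staying below threshold while the control shines, and I would wrongly call it androgen-independent.

Promoters can demand much more hormone than binding affinity implies. In COS-7 cells, the natural PSA promoter can be nearly silent at 1 nM, where tandem elements work well, yet strong at 10 nM. Even that varies between laboratories, so for my system it's only a suspicion. I'll test both constructs with vehicle and 0.1, 1, 3, 10, 30 and 100 nM, including receptor-free wells for specificity, and add doses wherever the signal climbs.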